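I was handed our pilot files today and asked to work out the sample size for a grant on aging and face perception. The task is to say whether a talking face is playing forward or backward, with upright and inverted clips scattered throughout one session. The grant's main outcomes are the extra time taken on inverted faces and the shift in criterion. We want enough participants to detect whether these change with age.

Before calculating anything, I need to know whether those outcomes belong to face perception. Scattering orientations may let "upside down" bleed into "backward" and impose a switching delay. I could end up powering a study of age differences in switching.

I'll request another pilot with orientations in separate halves, their order counterbalanced and direction randomized. Since this account isn't settled, I'll have people randomly allocated between that and an equally long mixed version, then compare inversion effects.

I'll base recruitment on the blocked estimates. If both outcomes shrink toward zero, I'll propose sensitivity instead, whose upright advantage should hold.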